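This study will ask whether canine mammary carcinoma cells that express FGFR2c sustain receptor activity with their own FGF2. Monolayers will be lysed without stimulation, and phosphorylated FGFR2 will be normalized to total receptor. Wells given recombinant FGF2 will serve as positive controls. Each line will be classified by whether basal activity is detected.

The primary analysis will compare inhibitor-sensitive phosphorylation and endogenous FGF2 between cultures in 10% serum and cultures held for 16 hours in 0.5%. Starved cultures alone will not justify a negative classification, because in one endometrial cancer line grown as a monolayer, starvation suppresses both measures while sparing the response to added FGF2. Whether canine cells share this behavior needs checking, as findings vary among laboratories and some FGF loops continue without serum. Ligand source will be assessed separately. Lines retaining both measures will proceed in low serum, and lines losing basal signal will proceed in full serum.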